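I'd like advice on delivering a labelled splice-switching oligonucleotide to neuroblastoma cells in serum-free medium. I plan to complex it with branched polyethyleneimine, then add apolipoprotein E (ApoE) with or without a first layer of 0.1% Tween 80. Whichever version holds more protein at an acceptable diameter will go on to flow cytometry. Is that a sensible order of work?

A quick ranking by bound protein could pick a carrier that cells won't take in. With siRNA, this Tween layer gives polyethyleneimine complexes more ApoE and a near-normal diameter, yet abolishes entry into serum-free glioma cells. Your cargo and cells differ, so do the cytometry before choosing. Compare free oligonucleotide, bare complexes and complexes given ApoE directly, all quenched with trypan blue. If you test Tween, include it with and without ApoE. Make the Tween-free recipe your default, and keep ApoE only if it improves splice switching over bare complexes.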